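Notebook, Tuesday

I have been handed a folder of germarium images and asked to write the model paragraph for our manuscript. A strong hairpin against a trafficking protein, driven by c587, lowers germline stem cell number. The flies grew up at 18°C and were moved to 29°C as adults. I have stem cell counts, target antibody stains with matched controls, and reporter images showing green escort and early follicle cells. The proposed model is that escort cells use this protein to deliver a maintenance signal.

First I need to measure the target in cap cells, because the model assumes they kept it. Their lack of GFP cannot tell me that. Gal4 can make enough hairpin at levels that leave the reporter invisible, and c587 is also active in larval somatic precursors. I should expect cap cell depletion along with escort and early follicle depletion, even on this temperature schedule.

I'll find cap cells by their shape and position at the base of the terminal filament, subtract background, and divide their intensity by the corresponding value for control cap cells. Then I'll do the other cell types. Germ cells can serve as my staining reference if they express the target.

The precedent is only qualitative, and a stable protein could persist, so I'll also request a second hairpin and pre-shift stains.

If cap cells are depleted, my paragraph must say that stem cell loss could originate in cap cells, escort cells or both. An escort-specific model would need another driver or cell-specific rescue, itself validated by staining.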